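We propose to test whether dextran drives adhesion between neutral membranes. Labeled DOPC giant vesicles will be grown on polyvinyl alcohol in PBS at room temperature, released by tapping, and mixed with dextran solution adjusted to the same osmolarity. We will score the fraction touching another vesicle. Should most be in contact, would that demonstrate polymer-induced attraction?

Many reviewers would object that the additive could shrink the vesicles, but the matched osmolarity answers them. My concern is that an endpoint is being read against an assumed starting state. A harvesting method that yields dispersed material in one medium need not do so in another, because the material may grow in a different arrangement.

Tapping yields dispersed DOPC vesicles in low salt. In PBS they develop as crowded hemispheres on the film and break away in dense clusters. Why salt does this is uncertain, but your contact score would be inflated before any dextran arrived, and could not demonstrate attraction.

Please replace tapping with sparse growth and gentle flow. Try 5 µl of 1 mg/ml lipid over a 22 mm circle, vacuum dry for at least two hours, and swell in 1 ml for an hour. Detach by softly pipetting 200 µl just above the surface. Avoid sonication, which damages the vesicles. Score a dextran-free portion after transfer, and lower the lipid load if it still contains clusters.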